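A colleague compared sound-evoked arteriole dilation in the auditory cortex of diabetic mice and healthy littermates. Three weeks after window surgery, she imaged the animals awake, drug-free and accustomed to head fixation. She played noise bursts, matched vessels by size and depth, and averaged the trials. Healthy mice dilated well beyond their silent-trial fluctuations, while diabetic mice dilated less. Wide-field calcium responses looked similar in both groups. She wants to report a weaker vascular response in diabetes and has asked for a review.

A hasty review would blame sedation and demand a needless repeat under about 1% isoflurane. That concern arises with chlorprothixene, which can nearly abolish arteriolar dilation while wide-field calcium responses look normal. Evidence for that effect is limited and results vary between labs, so always check control dilation against silent trials. Her mice were awake and drug-free, and her controls passed that check. She should go ahead, calculating 100 × (peak diameter − baseline diameter) / baseline diameter and comparing groups by animal. If the difference holds statistically, her reading stands.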